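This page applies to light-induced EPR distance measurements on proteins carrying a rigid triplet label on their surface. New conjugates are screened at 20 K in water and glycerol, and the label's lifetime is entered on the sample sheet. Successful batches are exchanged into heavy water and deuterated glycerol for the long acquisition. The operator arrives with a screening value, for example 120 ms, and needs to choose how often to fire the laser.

1. Convert the screening lifetime to a rate. At about 8 s⁻¹, a solvent contribution near 1 s⁻¹ is significant. Deuterating the glass can reduce that contribution without altering the label, even a hydrogen-free one. Labels lasting only a few milliseconds should barely respond.

2. Allow provisionally for a lifetime 30 to 40% longer, here up to about 170 ms. Copying the sheet's value risks flashing labels that are still excited. This margin is unverified for proteins in aqueous glasses, so it only sets up the next step.

3. Determine the lifetime in the exchanged sample, because this is the value that governs acquisition. Scan the flash-to-echo delay over 1 s at 0.5 Hz. Use the slow absorptive decay, provided spin–lattice relaxation finishes well before it.

4. Keep the laser frequency below 1/[τ ln(1/r)], where r is the acceptable leftover fraction. For 170 ms and 1%, use 1.2 Hz.

5. Try half that frequency to expose any accumulation. Amplitude per shot and lifetime should hold steady.

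6. Log the buffer's isotopic composition so that others reuse the right number.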